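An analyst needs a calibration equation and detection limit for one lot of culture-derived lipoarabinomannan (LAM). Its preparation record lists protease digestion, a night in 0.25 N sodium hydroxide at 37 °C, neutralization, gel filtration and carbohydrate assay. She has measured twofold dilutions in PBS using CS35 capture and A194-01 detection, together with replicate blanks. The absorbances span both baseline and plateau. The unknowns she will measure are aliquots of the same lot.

Signal arises when a molecule is held by one antibody and bound by the other. Both recognize arabinan termini. If the molecular concentration is c, each molecule has n termini, and a fraction f is accessible, the concentration of usable sites is c × n × f.

In native LAM, succinate and other esters probably reduce f. Mild base can then lower the saturating concentration about eight- to tenfold, although that shift is not simply proportional to f and may partly reflect dispersed aggregates. An untreated curve would understate the pair's attainable sensitivity.

This lot, however, has already spent a night in alkali strong enough to remove those esters. Another treatment would uncover nothing and cost material. The anchor's fatty acids are gone too, but antibody capture does not require them. Ordinary calibration is therefore appropriate, and it follows in five steps.

1. Standards and unknowns share the same n and f, so these constants are absorbed into the curve parameters. Use the concentrations assigned by the final carbohydrate assay.

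2. Signal starts at a background A and approaches a ceiling D as the assay saturates. Describe this with y = A + (D − A) / [1 + (EC50/c)^h], where h sets the steepness. Fit all four parameters and inspect the residuals, weighting the fit if scatter grows with signal.

3. Rearrange to obtain the calibration equation, c = EC50 × [(y − A)/(D − y)]^(1/h). Multiply each result by its dilution factor.

4. Because the denominator approaches zero near the ceiling, small absorbance errors there become large concentration errors. Dilute and rerun such samples, and report only within the range where standards back-calculate acceptably.

5. Detection depends on background noise as well as curve position. Calculate the blank mean plus three standard deviations and insert that absorbance into the inverse equation. Confirm the resulting limit with replicate standards near it.

The analyst can fit her existing data and use the lot as it is.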